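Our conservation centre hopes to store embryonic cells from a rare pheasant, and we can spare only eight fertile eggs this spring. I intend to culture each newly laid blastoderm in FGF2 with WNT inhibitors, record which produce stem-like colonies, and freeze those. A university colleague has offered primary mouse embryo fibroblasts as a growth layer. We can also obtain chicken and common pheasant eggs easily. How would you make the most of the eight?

I would make STO cells your default layer. Chicken blastoderms in this type of medium usually form colonies on that mouse line, but fail around nine times in ten on primary fibroblasts. At that rate, your colleague's offer could easily leave you with nothing. This guidance rests on limited chicken work, and pheasants may rank the feeders differently.

1. Inactivate STO using mitomycin C (10 µg/mL, two hours), wash it, and seed gelatin-coated 24-well plates a day in advance.
2. Rehearse with chicken, then test common pheasant on both feeders, scoring the share of embryos that form flat, stem-like colonies.
3. Give each dissociated area pellucida its own well and daily medium containing IWR-1, XAV-939 and 4 ng/mL FGF2. Resist adding more FGF2, which can shorten the culture's life.
4. Commit the rare eggs once a feeder has proved reliable, and passage after two to three days.
5. Cryopreserve early and confirm recovery, because growth is unlikely to continue beyond several passages.

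Catalogue the vials as research material, since their ability to restore a bird population is unproven.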